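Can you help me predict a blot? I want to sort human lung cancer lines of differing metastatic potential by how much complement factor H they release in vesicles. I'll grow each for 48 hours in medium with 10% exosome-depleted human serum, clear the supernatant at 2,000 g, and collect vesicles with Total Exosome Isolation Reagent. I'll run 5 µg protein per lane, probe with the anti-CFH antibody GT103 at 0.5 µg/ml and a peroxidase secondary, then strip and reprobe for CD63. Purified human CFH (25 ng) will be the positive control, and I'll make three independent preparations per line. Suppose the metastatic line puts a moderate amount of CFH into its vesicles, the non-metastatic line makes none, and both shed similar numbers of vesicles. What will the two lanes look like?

I first need to work out where the CFH in each tube comes from. Human serum contains roughly 300–500 µg/ml, and exosome depletion leaves most soluble protein behind. The medium therefore holds about 30–50 µg/ml before the cells contribute anything. The isolation reagent is a polymer precipitant, which brings down serum proteins along with vesicles, and large proteins such as CFH precipitate readily.

Is that enough to matter? CFH is roughly 0.5% of serum protein, so 5 µg of a serum-dominated pellet would contain about 25 ng even without enrichment. That already equals the positive control, and precipitation could raise it severalfold. Vesicles will be a minority of the loaded protein, so a moderate tumour contribution is probably small beside it.

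Could GT103 be recognising some other protein? That would require a strong cross-reaction near 150 kDa, which I have no particular reason to expect. Authentic serum CFH is sufficient, and any preference of GT103 for an altered conformation is unlikely to exclude it after denaturation and reduction. If the antibody is in its human form, an anti-human secondary will also detect precipitated IgG, at about 50 and 25 kDa when reduced, or overlapping CFH when unreduced.

I expect both lanes to show a clear band at about 150–155 kDa, of similar intensity, with the metastatic lane at most slightly stronger. CD63 should be similar too, though possibly faint. The non-producing line will look positive, so this blot won't rank the lines. I'd wash the cells and collect in serum-free medium, checking viability, then purify vesicles by size exclusion or a density gradient. I'd also process the original serum-containing medium without cells, which should give much the same CFH band, and include a secondary-only blot.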